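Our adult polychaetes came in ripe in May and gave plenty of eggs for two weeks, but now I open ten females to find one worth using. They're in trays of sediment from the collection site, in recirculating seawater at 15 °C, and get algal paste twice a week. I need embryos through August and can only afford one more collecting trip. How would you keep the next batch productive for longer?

I'd hold most of the next batch colder, around 10 to 12 °C, and bring small groups up to 15 °C a week or two before you need them. Most likely your females spawned in the trays or resorbed their eggs, and cooling slows both in many temperate species. Change by about a degree a day, and keep some at 15 °C as insurance, since cooling triggers spawning in certain species.

Before collecting, examine coelomic fluid from a few remaining females. Empty but healthy worms suggest spawning, so separate the sexes, ideally on separate water. Degenerating eggs in thin worms suggest hunger or stress. Feed small amounts daily, adding ground fish flake for deposit feeders or omnivores. Check ammonia, nitrite and salinity, and replace sulphurous sediment. Plenty of small, healthy oocytes means another round may be coming, so keep those animals.

On the trip, take a range of ripeness, since less mature females will supply August. Hold day length at the collection value and block stray light at night. Screening through the body wall, or from a drop of fluid, saves sacrificing them.

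Check your species' breeding season first. If it spawns once in spring, go immediately, fix or freeze embryos while you can, and ask a marine station about later populations.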